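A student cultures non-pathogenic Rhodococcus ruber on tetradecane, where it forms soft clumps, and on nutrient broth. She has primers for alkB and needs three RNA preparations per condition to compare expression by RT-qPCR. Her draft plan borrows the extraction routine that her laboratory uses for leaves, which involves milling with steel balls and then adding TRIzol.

The telling detail is the steel balls, which rarely recover intact RNA from Rhodococcus.

**1. How should she open the cells instead?**

She should incubate about 10 mg of well-drained cells in 100 µL of 40 mg/mL lysozyme for an hour at 37 °C, with no SDS. The mycolic acid envelope invites force, but milling probably shears the RNA. Lysozyme succeeds at this high dose even though short, weak treatments can fail. Her soft alkane clumps need no preliminary wash.

**2. Can she keep TRIzol for purification?**

No. That pairing generally fails to give intact RNA, while digestion followed by a silica column kit almost always succeeds. She should add the kit's lysis buffer directly to the digest, finish its procedure, apply DNase and include reactions without reverse transcriptase.

**3. How will she know it worked?**

She should see two crisp ribosomal bands, with a 23S:16S intensity ratio around 1.4–1.5. Independent confirmation of the method is limited, so she should check this in both media before committing her replicates.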